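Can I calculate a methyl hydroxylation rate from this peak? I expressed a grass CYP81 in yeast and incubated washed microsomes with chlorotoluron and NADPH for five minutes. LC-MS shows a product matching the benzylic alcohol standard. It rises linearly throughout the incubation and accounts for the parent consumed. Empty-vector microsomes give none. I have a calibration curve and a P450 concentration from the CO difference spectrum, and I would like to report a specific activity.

Yes, use the alcohol peak. Convert its areas to picomoles with your calibration curve, fit the amount against time, and divide the slope by the picomoles of P450 in the reaction. Report pmol product per minute per pmol P450, together with the substrate concentration, temperature, pH and variation among replicates.

A benzylic alcohol becomes an unreliable readout when it has the opportunity to oxidize further. That is a real concern in day-long feeding of live yeast, where the P450 or host dehydrogenases may carry it on to the carboxylic acid. An active enzyme can then leave little or no alcohol to measure.

You ran washed microsomes for five minutes, and your alcohol accumulates steadily and balances the substrate lost. Nothing is measurably draining it, so there is no acid term to add to the rate. You also have a clear positive, so you do not need the whole-cell retest that a blank microsomal result would call for. Go ahead with the ordinary initial-rate calculation.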